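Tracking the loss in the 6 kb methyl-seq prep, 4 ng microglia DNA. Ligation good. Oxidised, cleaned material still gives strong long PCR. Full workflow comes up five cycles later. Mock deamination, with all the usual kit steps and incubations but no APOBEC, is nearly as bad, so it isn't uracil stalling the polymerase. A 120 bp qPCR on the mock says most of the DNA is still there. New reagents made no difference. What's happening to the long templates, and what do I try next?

My best bet is that the long strands are breaking during heat denaturation, though they could also be lost at the bead cleanup after deamination. Your mock includes both, and five cycles means roughly 30-fold fewer long templates. If the 120 bp qPCR was on the final eluate, bulk recovery is fine and breakage leads, since one break ruins a 6 kb template while sparing nearly every short target.

1. Change the denaturation first, from the kit's 20% formamide at 85 °C to about 67% at 80 °C. Formamide lowers the melting temperature, so strands separate with less heat and probably fewer break. Elute the oxidised DNA in 6.6 µL, add 13.4 µL formamide, heat for 10 minutes and chill immediately. Add the deamination reagents directly, to 100 µL, as APOBEC tolerates the resulting 13.4% formamide. Test that tolerance if your kit uses a smaller volume or another enzyme formulation.

2. The deamination incubation may contribute, because hours in mildly acidic buffer favour depurination of single-stranded DNA. Try one hour against the usual three, provided conversion holds.

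3. Long single strands may stay on the beads while shorter ones elute. Avoid drying and elute for 10 to 15 minutes at 37 °C, or bypass the cleanup by diluting into PCR, allowing for formamide carryover.

To separate these, split one oxidised batch of expendable DNA between the two denaturation conditions and sample before denaturation, after denaturation, after the mock incubation and after cleanup. Run long and short qPCR on equal input equivalents in matched buffer, including formamide. The step where the long signal drops is the one to change. Include unoxidised DNA to see whether oxidation primes the damage, and spike good template into the final eluate to exclude carryover inhibiting long PCR.

Check any gentler condition with APOBEC and unmethylated lambda before using microglia, since incomplete denaturation leaves unconverted stretches. If nothing helps, pool more input or accept 2 to 3 kb inserts, as extra cycles won't restore lost molecules.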